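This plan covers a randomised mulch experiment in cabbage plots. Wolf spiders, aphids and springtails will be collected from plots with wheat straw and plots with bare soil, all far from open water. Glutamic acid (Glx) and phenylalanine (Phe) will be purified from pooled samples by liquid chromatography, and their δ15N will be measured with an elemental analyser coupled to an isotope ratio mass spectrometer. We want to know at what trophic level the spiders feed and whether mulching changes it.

A quick pass through the standard equation would place spiders that eat strict herbivores near level 2.25, making them look largely vegetarian. It assumes that every consumer adds about 7.6‰ to Glx−Phe, yet spiders appear to add only about 1.9‰. This shortfall arises in the animal and persists whichever instrument is used.

Both cabbage and wheat are C3 plants, so we will adopt a producer difference of −8.4‰ and enter the spider step separately:

Spider level = 2 + (δ15N_Glx − δ15N_Phe + 8.4 − 1.89)/7.64

Prey level = 1 + (δ15N_Glx − δ15N_Phe + 8.4)/7.64

Both divisors remain 7.64 because transfers below the spider behave normally. Intervals will combine analytical error with standard deviations of 1.39‰ for the spider term, 0.6‰ for the divisor and 1.6‰ for the baseline.

The separate term raises spiders in both treatments by about 0.75 and leaves the estimated mulch effect unchanged. Its value is not firmly established, so we will check that spiders exceed their diet-weighted prey by roughly one level. Cannibalism would add steps that this calculation undercounts.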